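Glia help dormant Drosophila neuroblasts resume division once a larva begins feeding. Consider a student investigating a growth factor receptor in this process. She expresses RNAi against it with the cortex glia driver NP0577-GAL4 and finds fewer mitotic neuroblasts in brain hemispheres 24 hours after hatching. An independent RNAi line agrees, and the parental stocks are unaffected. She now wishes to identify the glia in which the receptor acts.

Her first task is to count the cells that the driver reaches. At this stage, NP0577-GAL4 labels all cortex glia but also some other glia, so its customary name suggests too narrow a conclusion. Agreement between RNAi lines offers no protection, since both act in the same cells. Evidence for the pattern is sparse, and each laboratory should confirm it.

She should cross the driver to UAS-histone-RFP, reproduce the assay's age, diet and temperature, and image whole Repo-stained hemispheres. Each should contain about 100 glia, roughly a fifth of them cortex glia. Without consulting RFP, she classifies nuclei by morphology and location: at the surface, among neuronal cell bodies or bordering the neuropil.

Coverage is a subtype's labeled nuclei divided by its total nuclei. Specificity is labeled cortex nuclei divided by all labeled nuclei. Even complete coverage can coexist with poor specificity, so her conclusion must include every substantially labeled population. A cortex requirement gains support if the defect remains when GAL80 or another verified driver spares the other glia.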